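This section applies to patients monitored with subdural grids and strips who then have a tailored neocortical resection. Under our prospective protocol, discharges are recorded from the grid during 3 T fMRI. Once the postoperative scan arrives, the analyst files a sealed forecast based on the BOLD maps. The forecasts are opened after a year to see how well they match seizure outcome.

1. Threshold positive responses at z > 3.1 and cluster P < 0.01. Retain maps whose two highest cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1, because unscreened maps predict poorly.
2. Compare every significant cluster with the coregistered cavity. Grid contacts weaken signal in the underlying cortex, so judging by the top peak alone may overlook a removed focus.
3. Forecast poor outcome only if no cluster was resected, since this is the most dependable warning.
4. Enter "indeterminate" if the top peak remains but a weaker cluster, or part of its own cluster, was removed. Good outcomes are common after removal of a weaker cluster, though not assured.
5. Record a resected top peak as fully concordant without promising success, because another focus may remain.
6. Test the groups from steps 3 and 5 against Engel I–II versus III–IV with Fisher's exact test. List the others separately, because merging them adds false forecasts of failure.
7. Check the rule locally by varying thresholds and trying a pooled analysis, since it rests on little evidence and findings elsewhere are mixed.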